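A well-folded protein can give a magnetic resonance spectrum with half its peaks missing. When its molecules clump, signals from the rigid core broaden away, leaving only floppy segments visible. You would call it unfolded, although dilution with a little mild detergent can bring the peaks back.

Now take a plant extract, dissolved in ethanol and added to cultured gut cells. Low doses can make their membranes leak, while a high dose looks harmless, possibly because the damaging ingredients precipitate. In both cases, crowding a sticky material can hide what it does.

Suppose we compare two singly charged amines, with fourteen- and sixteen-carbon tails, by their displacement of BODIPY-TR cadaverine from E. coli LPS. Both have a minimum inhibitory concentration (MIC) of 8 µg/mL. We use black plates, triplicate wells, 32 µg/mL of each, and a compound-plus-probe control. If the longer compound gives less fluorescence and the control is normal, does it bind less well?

Here too, molecules that like to gather are being judged at one high concentration. Our amines correspond to the protein and the extract, and fluorescence to the peaks and the leakage. So the dimmer compound could even be the better binder.

The details are particular to this assay, and the evidence is thin. Such amines can displace much of the probe at a quarter of their MIC, yet the signal can fall from about twice the MIC, even below their critical micelle concentration. Probably the freed probe collects in mixed amine–LPS micelles and quenches itself, which a control without LPS would miss. Don't borrow the protein's detergent, since it could supply more micelles. Run 1, 2, 4 and 8 µg/mL, and rank the compounds at matched molar concentrations where both curves rise.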